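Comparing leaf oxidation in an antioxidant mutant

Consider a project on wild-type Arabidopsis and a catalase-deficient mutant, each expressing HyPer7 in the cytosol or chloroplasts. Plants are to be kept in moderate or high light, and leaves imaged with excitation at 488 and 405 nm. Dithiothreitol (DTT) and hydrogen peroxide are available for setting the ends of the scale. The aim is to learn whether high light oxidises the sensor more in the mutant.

Establish which way DTT moves the signal before treating it as zero. In Nicotiana benthamiana, DTT raises the HyPer7 ratio in the cytosol and plasmodesmata of NahG plants, and at plasmodesmata carrying targeted ascorbate peroxidase (APX). A group calibrated against such a reading appears less oxidised than it is, and a false genotype difference can result. Normal-looking resting ratios offer no protection. Whether this happens in catalase mutants or light-stressed Arabidopsis is not established, so a short control comes first.

1. List every combination of genotype, compartment and light level. This design has eight, and a result in one does not cover the others.

2. For each, infiltrate matched leaves of several plants with water or 10 mM DTT.

3. At three minutes, measure R = F488/F405. Compare the raw values, since scaling to DTT would conceal a rise.

4. Accept DTT as an operational minimum only where it clearly lowers R below the mock. Such a drop need not mean full reduction.

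5. Where a group fails and a minimum is indispensable, first try APX targeted to the sensor's compartment, without DTT. This is not an established standard, so confirm that it lowers R in that genotype against plants lacking the added enzyme.

6. For any group to be scaled, measure Rmax three minutes after 10 mM peroxide, in tissue without added APX. Measure it separately for each genotype and compartment, because peroxide responses can differ. The scaled value is 100 × (R − Rmin)/(Rmax − Rmin), an operational index, since this dose need not saturate the sensor.

The control decides how the light experiment is reported. If DTT clearly lowers the ratio in all eight groups, compare the indices. If it leaves the ratio unchanged or raises it in even one, compare all groups using raw ratios or ratios relative to the moderate-light wild-type mock for that compartment.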